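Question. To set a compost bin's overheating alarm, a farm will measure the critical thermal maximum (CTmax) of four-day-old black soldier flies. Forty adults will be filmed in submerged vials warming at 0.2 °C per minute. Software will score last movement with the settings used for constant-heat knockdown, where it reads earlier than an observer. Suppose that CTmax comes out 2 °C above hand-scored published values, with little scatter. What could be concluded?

Model answer. The endpoint is the final signal to exceed a cutoff, and that cutoff was chosen under different conditions. Any such measurement has two competing errors. Missing weak real events makes it early, while one spurious event after the true finish makes it late. Changing the conditions can change which wins.

Here the weak events are twitches, and the spurious ones are bubbles, debris or flicker. A bubble ten minutes after coma would supply the whole 2 °C, and artifacts shared among vials could explain the tight clustering. The farm cannot yet conclude that its flies are hardier, and risks setting the alarm too high.

A threshold borrowed from static assays can overestimate ramp CTmax even when it scores static knockdown early, probably because false detections after coma outweigh missed twitches. The evidence is limited to one rig, so the farm must establish the direction on its own ramp. It should run dead flies through the whole temperature range, reset the threshold from them, and inspect the video wherever an endpoint falls well after activity collapses. It should then hand-score a subset and calculate automated minus manual values. Until then, it should report overestimation as the likelier bias.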